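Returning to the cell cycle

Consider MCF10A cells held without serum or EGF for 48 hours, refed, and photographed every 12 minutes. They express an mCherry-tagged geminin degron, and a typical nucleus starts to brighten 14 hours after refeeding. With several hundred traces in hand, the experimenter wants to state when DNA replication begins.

The important detail is that this S phase is the first after starvation. Reporter onset roughly matches replication in cycling cells, but here it precedes detectable EdU incorporation by about an hour. Calculate entry as onset + delay − release time, which provisionally gives 15 hours. Because evidence for that offset is limited, measure your own. Pulse filmed cells with EdU for 10–15 minutes, fix immediately, and bin them by time since onset. The delay is where median EdU rises and stays above G1 background. Parallel cycling wells should give nearly zero.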